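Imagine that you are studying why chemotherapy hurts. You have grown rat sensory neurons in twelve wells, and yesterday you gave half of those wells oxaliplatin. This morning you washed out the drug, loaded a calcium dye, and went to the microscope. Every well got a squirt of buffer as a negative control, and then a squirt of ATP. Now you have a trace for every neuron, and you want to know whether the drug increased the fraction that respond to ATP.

Most of you would take the buffer mean, add three standard deviations, and count everything above that line. But a squirt of buffer pushes on cells, and treated neurons may answer the push. Do the arithmetic. If a tenth of them respond with amplitude A, the mean is 0.1A and the standard deviation is 0.3A. Your line lands at A, the height of a real response! A sensitized culture can then look less responsive. A 99th percentile fails too, and sharing the inflated line between groups undercounts both.

So we limit how high the line can go. Start with matched recordings, with about 10 seconds of baseline and 35 seconds after each addition, identical pipetting, and recovery in between. For each cell and addition, subtract the immediately preceding baseline from the smoothed peak to get ΔF.

Here is the step that matters most. Before comparing groups, pool the buffer values from untreated wells across experiments, and pick one ceiling, C, above their noise but below clear ATP responses. Keep your acquisition settings constant. In each well, use all cells to calculate the buffer mean plus three standard deviations, and take that number or C, whichever is smaller. Count the ATP responses above it. Then separately report the percentage of cells with buffer responses above C, which measures mechanical sensitivity.

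Now check yourselves. Plot buffer values and uncapped cutoffs by treatment, looking for a high tail and frequent capping. Shift C within reason and see whether your conclusion holds. Because adding ATP also pushes on cells, repeat the comparison in buffer-negative neurons, remembering that they are a selected group, and confirm with a receptor antagonist.

Support for this rule comes from one culture system, so those checks matter. It can overcount in noisy wells, and you should not use it if noise and real responses overlap heavily.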